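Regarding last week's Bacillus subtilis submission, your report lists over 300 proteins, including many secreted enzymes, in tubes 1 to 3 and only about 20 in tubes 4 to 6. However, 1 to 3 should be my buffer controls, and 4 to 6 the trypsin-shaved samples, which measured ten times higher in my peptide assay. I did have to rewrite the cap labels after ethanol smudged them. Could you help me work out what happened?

The two sets were most likely swapped during relabelling. Samples with ten times more peptide should give the richer protein list, and 300 versus 20 fits shaved samples and controls in reverse. A mix-up in our run order would look the same, so I would check in this order:

1. We should compare our vial positions and file names with your submission sheet, while you check any surviving side labels or photos.
2. Repeat the peptide assay on whatever remains in the submitted tubes. If 1 to 3 read high, the labels were reversed. If 4 to 6 read high, the problem arose later.
3. We should inspect the raw traces. Trypsin autolysis peptides would identify the shaved set, provided your controls never received trypsin. If 4 to 6 really are shaved, weak traces would suggest cleanup or injection losses, while strong traces with few identifications would suggest contamination or incorrect search settings.

The secreted enzymes don't settle it, because Bacillus releases them into buffer and also retains them in its wall.

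If independent evidence confirms a swap, we can reassign the files and document the correction without rerunning. Otherwise, send retained aliquots of certain identity or repeat the preparation, since the expected result alone can't justify relabelling. Next time, use ethanol-resistant labels on both cap and side.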